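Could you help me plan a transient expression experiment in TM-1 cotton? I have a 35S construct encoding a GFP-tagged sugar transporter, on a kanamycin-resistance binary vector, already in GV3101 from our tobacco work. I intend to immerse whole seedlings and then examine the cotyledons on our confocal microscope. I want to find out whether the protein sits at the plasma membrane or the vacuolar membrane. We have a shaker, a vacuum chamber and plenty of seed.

Apply the vacuum before the seedlings meet any bacteria, because combining the two kills them.

Your GV3101 can stay. Strain becomes an issue when you quantify promoter activity in cotton cotyledons, where GV3101 can give only about a tenth of the GUS signal of LBA4404, and LBA4404 induces a wound marker most strongly. EHA105 with Tween 20 is the usual starting point for that work. You are asking where a protein sits, and GV3101 is adequate for GFP localization.

These working conditions are borrowed from EHA105 inoculations.

1. Surface-sterilize the seed and grow seedlings for seven days. Raise spares, since not every seedling will transform.
2. Make half-strength MS at pH 5.8, containing 3% sucrose and 165 µM acetosyringone, and degas it.
3. Soak the seedlings in this bacteria-free solution for two hours. Then apply a vacuum of 0.7 kg/cm² for two minutes.
4. Resuspend your GV3101 to OD600 0.8–1.0 in the same solution, adding 0.01% Tween 20.
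5. Move the seedlings into the suspension and shake them at 120 rpm and 25 °C for five hours.
6. Wash them twice and place them on solid half-strength MS containing kanamycin and rifampicin, each at 50 µg/mL. Leave out cefotaxime, since plating straight onto it can wipe out the reporter signal.
7. Grow them with 16-hour days, at 26 °C by day and 20 °C by night.
8. On day five, mount pieces of cotyledon in water and look for fluorescent cells, exciting GFP at 488 nm.

Collect bright-field images alongside the fluorescence, and look at places where the two membranes separate. The vacuolar membrane passes on the inner side of the nucleus and chloroplasts, whereas the plasma membrane follows the wall outside them. Image cells from several seedlings and assign the transporter to the membrane that its fluorescence follows.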